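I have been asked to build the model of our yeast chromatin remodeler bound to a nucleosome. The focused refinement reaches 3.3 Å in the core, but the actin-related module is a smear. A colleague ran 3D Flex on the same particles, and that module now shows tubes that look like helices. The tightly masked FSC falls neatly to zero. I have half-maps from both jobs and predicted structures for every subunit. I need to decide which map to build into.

What does that neat curve tell me? The two flexible half-maps share one deformation model, so they may share noise. If that noise sits mostly in the solvent, the tight mask has cut away the evidence. Noise substitution won't settle this, because it corrects for correlation caused by masking. I need the unmasked curve.

I'll keep the gold-standard focused refinement as my control. For each job, I'll calculate the FSC from unfiltered half-maps, with no mask and then with the same tight mask. Per shell, that is Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²), where F₁ and F₂ are the half-map Fourier coefficients.

I must read right out to Nyquist. The unmasked curve should drop earlier than the masked one and stay near zero. A late plateau, bump or rise in the flexible job alone suggests overfitting, and I'll note where it starts. If both jobs have it, I'll look for something shared, such as duplicate particles. Then I'll compare density and local resolution between the maps, taking the core and the module separately.

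If the curve is clean and the density is better, I can refine against the flexible map to its local resolution, though that doesn't prove it unbiased.

If the curve is suspect, I'll distrust everything at or finer than the onset. The flexible map then serves only for the module, provided its resolution is clearly coarser. Supposing an onset at 4.5 Å and a module at 7.5 Å, I would low-pass filter to 8 Å and fit the predictions with distance restraints, leaving side chains uninterpreted. I would then refine the whole model against the focused map with reference restraints.

Last, I'll check the helices against the filtered density and calculate the model-map FSC against the focused map. My write-up needs the masked and unmasked curves and the map behind each region.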